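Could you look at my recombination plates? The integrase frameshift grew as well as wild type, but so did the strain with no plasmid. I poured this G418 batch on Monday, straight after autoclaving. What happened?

Your plates probably aren't selecting, most likely because the G418 went into agar that was too hot, or was omitted or underdosed. Growth without plasmid is the telling result, since an integrase frameshift normally gives substantial cDNA recombination.

Streak the plasmid-free host, a known sensitive strain and a resistant strain on Monday's plates and a trusted batch, then read them after two or three days.

1. If the sensitive strain grows only on Monday's batch, repour. Cool the agar to about 55°C, add G418 to 500 µg/ml for the Tf1 assay, correcting for potency, and mix well. Use fresh stock, since G418 is fairly heat tolerant and the stock could be at fault. Use YES, because standard EMM weakens selection.

2. If your host grows on both while the sensitive strain dies, check for kanMX, which confers G418 resistance. You would need to swap that marker, or return to the frozen stock if the host should be unmarked.

3. If only the resistant control grows, your replicas were probably too heavy, so print more lightly.

These plates can't be scored, but you can reprint from the induction plates if they are still fresh.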